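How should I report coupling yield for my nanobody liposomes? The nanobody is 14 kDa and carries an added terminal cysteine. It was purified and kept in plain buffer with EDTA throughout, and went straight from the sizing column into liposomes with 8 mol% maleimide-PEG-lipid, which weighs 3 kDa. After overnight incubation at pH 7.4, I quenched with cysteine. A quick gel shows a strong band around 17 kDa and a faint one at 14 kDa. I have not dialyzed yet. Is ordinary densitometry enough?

Save an aliquot now, before dialysis, and do your densitometry on that. Dialysis removes the uncoupled protein that belongs in your denominator, so a purified sample can look fully coupled however poorly the reaction went. With that aliquot, the ordinary calculation is enough.

Yield alone can mislead when a nanobody has been treated with a large excess of TCEP before coupling. The internal disulfide may open, leaving three thiols that can each pick up a lipid. For your protein, that would give a product near 23 kDa. Your nanobody went from plain buffer to the liposomes with no reduction step, so that cause is absent. Your band also fits the usual reading, since (17 − 14) / 3 gives one lipid per protein.

You can finish as follows.

1. Run the quenched aliquot on SDS-PAGE next to the starting nanobody, using a gel that resolves small proteins well.
2. Load two or three dilutions, stain for protein, and take an image in which neither band is saturated.
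3. Subtract the local background and integrate the 17 and 14 kDa bands.
4. Calculate percent coupling as 100 × conjugated / (conjugated + free), and check that the dilutions agree.
5. Dialyze the main batch with a cutoff large enough to let free nanobody escape.
6. Test the purified liposomes on cells with and without the receptor, adding excess free nanobody to some wells to confirm that it competes.

Describe the number as a gel estimate, because attached PEG can affect staining as well as migration. If you ever need proof of the exact mass, use mass spectrometry. Nothing you describe calls for changing the 8 mol% formulation, and the strong conjugate band shows that your terminal cysteine was already available to react.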